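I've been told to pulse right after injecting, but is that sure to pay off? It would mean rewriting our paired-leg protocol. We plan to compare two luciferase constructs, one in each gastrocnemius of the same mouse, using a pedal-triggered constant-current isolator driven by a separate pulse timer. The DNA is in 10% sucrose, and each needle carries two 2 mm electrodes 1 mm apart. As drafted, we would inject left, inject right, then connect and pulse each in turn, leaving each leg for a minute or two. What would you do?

Yes, you can rely on it in this preparation. With luciferase DNA in sucrose in mouse gastrocnemius, immediate constant-current pulses give about twice the expression of pulses delivered a minute later. Individual legs will scatter around that gain. Your isolator and timer supply the same current through the same electrodes as a one-box stimulator would, so the advice applies directly and you don't need a pilot.

Sucrose lowers local conductance only briefly, and the effect is over within five minutes. As conductance rises, the isolator needs less voltage to drive its current, and the field weakens. That is the likely cause of the loss, although dispersal or breakdown of DNA may contribute. The fix works in either case. Pairing won't protect your draft, because unequal waits in the two legs will look like a difference between constructs.

I wouldn't keep the draft and turn up the current. That adds charge and heat, and may not bring expression back. Use this sequence instead:

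1. Prepare both constructs at 2 µg/µL in 10% sucrose, in separate needles, and randomize which side gets which. Don't dilute with saline, which raises conductance.
2. Set the timer for five 4 ms square pulses and the isolator for 50 mA with a 120 V limit.
3. Set up voltage recording, so that you can calculate each leg's conductance afterward as G = I/V.
4. Anesthetize and position the mouse, connect the first needle, and put the pedal under your foot.
5. Insert the needle until its first electrode is through the fascia.
6. Inject 50 µL, advance the final 2 mm to center the electrodes in the bolus, and press the pedal at once.
7. Withdraw, move the leads to the second needle, and rearm the timer. Only then insert into the other leg, inject, center and pulse it just as promptly.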